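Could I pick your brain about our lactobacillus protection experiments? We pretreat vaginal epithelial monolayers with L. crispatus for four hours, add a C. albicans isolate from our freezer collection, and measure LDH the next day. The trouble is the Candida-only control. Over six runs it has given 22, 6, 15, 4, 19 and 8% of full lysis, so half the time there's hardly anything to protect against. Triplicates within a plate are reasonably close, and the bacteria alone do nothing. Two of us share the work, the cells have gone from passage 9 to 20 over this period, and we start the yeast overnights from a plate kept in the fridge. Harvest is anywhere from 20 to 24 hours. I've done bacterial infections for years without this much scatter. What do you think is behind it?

My first suspect is the yeast inoculum, particularly how each of you prepares it. Your results alternate high and low, so check them against who did each run. In order, I'd consider:

1. The inoculum differs in dose or condition. Streak weekly from the freezer, grow overnights for 16 hours in YPD at 30°C, wash, and count by haemocytometer. Vortex just before dosing, because yeast settle much faster than bacteria, and plate the inoculum for CFU.
2. The monolayers differ in density. Older, denser ones often resist damage, so fix the seeding number, days to infection and medium, including serum.
3. The infection medium may limit hyphae. In serum-free DMEM, many vaginal isolates filament poorly, so damage can be weak or erratic even when SC5314 works. If you use it, compare hyphae and damage in serum-free, phenol red-free RPMI-1640.
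4. Harvest time adds scatter. LDH can still be climbing at 20 hours, so always collect at 24, lyse the maximum controls then, and assay fresh.

Passage is less likely, since it should produce a drift.

The quickest test is for each of you to prepare cells and yeast on the same day, then run all four combinations. See whether damage follows the yeast or the cells, and check for germ tubes at two to three hours and hyphae at harvest.

Even 22% leaves little room to show protection, so titrate the dose towards 30 to 50% damage with SC5314 alongside. If only SC5314 gets there even in RPMI, your isolate is a weaker damager, as most are, and I'd switch. If both stay erratic, thaw early-passage cells and test for mycoplasma.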